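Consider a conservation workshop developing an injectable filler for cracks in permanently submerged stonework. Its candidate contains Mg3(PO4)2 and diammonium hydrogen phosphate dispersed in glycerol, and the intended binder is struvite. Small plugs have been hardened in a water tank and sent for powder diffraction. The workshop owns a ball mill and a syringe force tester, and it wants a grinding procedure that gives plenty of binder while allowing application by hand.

The diffraction pattern of such a plug records what crystallised as tank water replaced glycerol. Where water is plentiful, struvite can form with its six crystal waters. Where it is scarce, dittmarite, with one, is favoured. Fine grains probably slow the exchange by narrowing pores and quickly sealing the surface. Grinding everything to a few micrometres can therefore remove nearly all the struvite while consuming no more of the starting powder. Even a small plug can be affected.

Begin with a coarse stock. Pass crushed Mg3(PO4)2 through a 355 µm sieve, dry-mill it for roughly an hour, and confirm a median near 13 µm by laser diffraction in isopropanol.

If that paste handles poorly, wet-mill a separate portion in ethanol to 3–4 µm, dry it, and combine one part with three parts coarse stock. This mixture can flow much more easily than either powder alone, probably because small grains fill gaps and release liquid. Fines also improve cohesion under water, at some cost in struvite.

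Hold the salt at 20% of powder mass and the powder-to-liquid ratio at 2.95 g/mL while comparing candidates. Record plateau force through the actual applicator, since even a stiff paste may extrude completely. Select the smallest workable addition of fines.

After three and seven days of immersion, quantify struvite, dittmarite, newberyite and Mg3(PO4)2 by Rietveld refinement. Bound water distorts comparisons by weight, so divide each fraction by its molar mass. Conversion is P/(P + 3R), with P the summed moles of products and R the moles of remaining powder. Finally, retest stored cartridges, which may stiffen within weeks. Dry ingredients and moisture-tight packaging may help.

This guidance rests on a single bone cement recipe set at 37 °C, and coarser sizes are untested. The workshop should verify the phases in water from the site, at the site's temperature.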